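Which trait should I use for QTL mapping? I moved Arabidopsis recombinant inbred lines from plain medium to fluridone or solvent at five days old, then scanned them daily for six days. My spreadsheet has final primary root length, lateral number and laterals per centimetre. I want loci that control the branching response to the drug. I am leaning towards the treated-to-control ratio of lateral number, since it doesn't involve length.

Your seedlings already had roots when they met the drug. That older stretch gains laterals on fluridone, probably from temporarily raised auxin, whereas later growth forms fewer. A strongly responding line could therefore have a ratio near one.

Map two traits. Copy each tip position from the transfer scan onto later scans, and count emerged laterals above and below it. Subtract that line's solvent mean for each zone, using days three to four and checking neighbouring days. Keep lengths alongside. Density blends real induction with shortening, while mapping new growth alone could miss induction loci.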